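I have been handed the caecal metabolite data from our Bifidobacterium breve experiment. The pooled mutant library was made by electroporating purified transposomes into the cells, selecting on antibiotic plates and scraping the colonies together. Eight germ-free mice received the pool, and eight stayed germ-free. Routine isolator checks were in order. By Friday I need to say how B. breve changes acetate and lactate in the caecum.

Could making the library have brought a second species along? That happens with conjugation, where the E. coli donor can survive antibiotic plates lacking its required supplement, diaminopimelic acid, and then colonise germ-free mice. A qPCR for B. breve would miss it, so I would have to test the inoculum and animals for the donor. This library was electroporated, however, and no live donor was involved. I will compare the groups as usual, allowing for cage effects, and report the acetate and lactate differences as effects of B. breve colonisation.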